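Anyone sorting fibroblasts from injured mouse hearts would expect the reporter-negative tube to hold unactivated cells. Early after injury it holds many activated ones, probably because fluorescence appears later than the activation protein. Differences between the tubes are therefore blurred.

In developing mouse cortex, it seems equally reasonable that neurons unlabelled from lower brain regions do not project there. But small injections miss the earliest-born group, and classification by exclusion can invert the birth order. Both errors turn a gap in coverage into a biological category.

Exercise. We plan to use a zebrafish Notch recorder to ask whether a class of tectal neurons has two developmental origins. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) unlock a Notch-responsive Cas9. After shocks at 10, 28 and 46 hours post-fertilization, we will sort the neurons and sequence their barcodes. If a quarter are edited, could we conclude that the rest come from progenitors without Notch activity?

Solution. The proposed second origin is defined entirely by a missing label. Unless labelling is nearly complete, such a group includes ordinary members that escaped it. Progenitors that never unlocked Cas9 stand where the dark fibroblasts and untraced neurons stood. We would understate the contribution of Notch-active progenitors, and might invent a lineage.

The conclusion is unsupported. One shock edits about a fifth of brain barcodes, and three spaced ones appear little better, probably because CreERT2 is short-lived after each. Repeat with 35 minutes at 37°C at 8 hours, then overnight 10 µM 4-OHT. From 24 hours, run individual embryos in PCR tubes, each with 100 µl of that solution, through sixteen cycles of 25 minutes at 37°C and 45 at 28.5°C. On slender evidence, this edits about four fifths without detectable extra mortality. Retain short amplicons, since deletions lengthen, and check excision in the sorted neurons before interpreting any that remain unedited.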